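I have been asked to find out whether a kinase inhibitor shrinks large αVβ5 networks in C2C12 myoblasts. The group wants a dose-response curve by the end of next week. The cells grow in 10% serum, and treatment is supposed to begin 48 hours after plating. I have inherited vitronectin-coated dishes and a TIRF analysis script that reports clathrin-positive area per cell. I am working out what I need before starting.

First I must plate on fibrillar collagen I, so that there are networks to shrink. On vitronectin they take about ten days, and a flat curve at day two could simply mean that none had formed. Collagen should supply them within three days.

I will combine eight volumes of chilled rat-tail stock (3–4 mg/mL) with one volume each of 10× DMEM and 10× reconstitution buffer, for 26 mM bicarbonate, 20 mM HEPES and pH 7.4. After a 3-minute spin at 9,000 g and 4 °C, I will spread it very thinly on cold glass. It then sits for 5 minutes on ice and 30 at 37 °C in 5% CO₂, and stays wet until seeding.

The script must change as well. Clathrin covers a minority of each network, so its loss need not mean shrinkage. I will plot connected, paxillin-negative αV and stonin1 area against dose, keeping clathrin as a separate readout.

Since the coating comparison is only qualitative, I will first count untreated cells with networks on both surfaces at 24, 48 and 72 hours.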